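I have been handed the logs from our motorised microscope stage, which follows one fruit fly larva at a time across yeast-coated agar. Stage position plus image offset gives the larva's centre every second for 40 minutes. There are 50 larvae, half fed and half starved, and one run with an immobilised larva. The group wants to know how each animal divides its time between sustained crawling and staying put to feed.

I should use a hidden Markov model with Student's t emissions, holding the covariance common and the switching penalty fixed while it converges. My reflex would be Gaussians on log speed, but one lurch of the stage could then outweigh any reasonable penalty and invent a crawl. Under a shared-covariance t model, a wild point fits both states badly and favours neither much.

I need features first. Heading means little when a larva barely moves, so I will drop turning angle and record r = 1 whenever consecutive velocities have a negative dot product. I will keep speed and acceleration, the latter being |v₂+v₁|/Δt when r = 1 and |v₂−v₁|/Δt otherwise. Their correlation distinguishes dwelling in worms and may help here. Each becomes asinh(value/noise), scaled by the immobilised run, which avoids the logarithm's long left tail.

For a state with mean μ, covariance C and reversal probability p, I will code the likelihood as pʳ(1−p)¹⁻ʳ |S|^(−1/2) (1+q/ν)^(−(ν+2)/2). Here ν = 5, S = C(ν−2)/ν and q = (x−μ)ᵀS⁻¹(x−μ).

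Switching gets probability Δt/τ. I will begin at τ = 86,400 s, which sounds absurd but only sets how much evidence a change requires. If changes look rapid, I will try 300 s. Either way, one-frame twitches are beyond this analysis.

I will fit a single state, duplicate it and nudge the speeds apart. Then I alternate forward-backward with posterior-weighted updates of p, μ and the pooled C. Only after convergence do I allow one pass with free transitions and separate covariances.

How will I know it worked? Scrambling the frames and refitting should leave one dominant state. I must also report several τ values, as bout lengths depend on it. Support for the Gaussian failure is only qualitative, from another setup, so I will overlay both segmentations on some tracks. Finally, I will compare groups under common states and fit each larva too, since starvation might alter crawling speed itself.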